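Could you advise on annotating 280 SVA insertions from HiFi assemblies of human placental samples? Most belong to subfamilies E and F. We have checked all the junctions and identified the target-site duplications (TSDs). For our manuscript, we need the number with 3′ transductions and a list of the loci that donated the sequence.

The first bases beyond a source SVA's tail are its own TSD, so a very short transduction may contain nothing else. Such events can be about 9 bp long, and a 30 bp threshold misses them.

Align to subfamily consensuses and save extra 3′ sequence of any length, unmasked. Tails and their isolated substitutions do not qualify.

Test short candidates by aligning whole insertions to closely related SVAs plus flanks. Require the added bases to match from the start of the parent's downstream TSD, and otherwise mark them unresolved. Chance contributes about N/4^k exact matches for k bases across N parents. A-rich sequence does worse, so use unrelated flanks as controls.

For longer candidates, insisting on one hit would reject segments shared with reference siblings. Remove hits that have a following poly(A) tail or sit with an SVA between paired TSDs, then check the surviving locus in chimpanzee. Seek an upstream source whose TSD occurs in the segment, although a clear origin suffices. Verify that shared segments have consistent origins, and present counts with and without short events.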